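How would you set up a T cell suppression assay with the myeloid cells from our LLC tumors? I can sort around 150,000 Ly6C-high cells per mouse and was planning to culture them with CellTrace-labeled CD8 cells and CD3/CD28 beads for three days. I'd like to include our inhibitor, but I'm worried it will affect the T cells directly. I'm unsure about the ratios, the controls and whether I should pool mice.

I'd pool two or three mice per biological replicate and run at least three independent pools.

1. Plate 25,000 labeled CD8 cells per round-bottom well at myeloid:T ratios of 1:1, 1:2 and 1:4. Duplicates with vehicle and inhibitor need 175,000 myeloid cells.
2. Use one bead per T cell. If myeloid cells engulf the beads, mimicking suppression, switch to plate-bound anti-CD3 with soluble anti-CD28.
3. Include unstimulated and stimulated T cells alone, plus tumor-free marrow monocytes as a comparator.
4. Titrate the inhibitor on stimulated T cells first, and choose a dose that spares proliferation. If none does, pretreat the myeloid cells and wash, although reversible inhibition may fade.
5. At 72 hours, measure division index and live CD8 counts, normalizing to T cells alone with the matching drug or vehicle.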